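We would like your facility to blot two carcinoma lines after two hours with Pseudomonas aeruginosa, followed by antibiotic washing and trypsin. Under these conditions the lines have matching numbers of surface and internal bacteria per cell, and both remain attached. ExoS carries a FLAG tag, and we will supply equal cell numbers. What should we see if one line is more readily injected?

You might fear losing the most affected cells during washing, but both lines stay attached.

A subtler question arises whenever everything retained is attributed to one route, because a second route can enlarge the total. Here that would be effector from engulfed bacteria, which is also shielded from trypsin. It probably explains some band differences between lines that bind equally but differ in uptake.

To create a false difference in that way, however, one line must take up more bacteria than the other. Your internal numbers match, for the same strain and conditions as the blot, so the usual interpretation is reasonable.

Send the pellets as planned. We will load them equally and quantify within the linear range. Expect a stronger ExoS band in the more readily injected line, and report a reproducible difference as evidence of greater injection.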